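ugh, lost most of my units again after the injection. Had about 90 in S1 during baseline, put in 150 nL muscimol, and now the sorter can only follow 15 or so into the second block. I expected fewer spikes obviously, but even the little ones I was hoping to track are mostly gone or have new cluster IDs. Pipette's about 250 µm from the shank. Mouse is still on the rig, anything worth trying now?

Most likely the muscimol has simply silenced them. At 250 µm, 150 nL at usual concentrations can shut down nearly everything nearby, and small size alone doesn't mean a unit will be spared. Keep recording, leave the probe and pipette where they are, and don't inject more. Washout takes hours, so I wouldn't hold the mouse for it.

Take another 15 to 20 minutes now, including your baseline stimulus, and compare the raw high-passed traces with baseline. If the surviving units have the same amplitudes on the same channels, and multiunit activity has collapsed, especially near the pipette, that's the drug. If the survivors have shifted together along the shank, or changed abruptly during injection, the tissue moved too. They may come back as it settles, and otherwise drift correction may recover them. If noise jumped on every channel, check the ground, top up the saline and try switching off the injector.

The new IDs may be purely a sorting problem. If you sorted the blocks separately, IDs won't correspond, so concatenate them and sort once, leaving out the injection itself. Try it with drift correction on and off, because motion estimates become unreliable when most spikes disappear. You can also apply the baseline templates to the second block, or match clusters by waveform footprint and refractory period. Don't drop units just for going silent, as that biases you toward the least affected cells. If identity stays uncertain, multiunit activity and evoked LFP by depth still make this a usable session.

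Next time, inject at 10 to 20 nL/min from about 500 µm away, with the pipette in place before baseline, and run a saline session to measure mechanical losses. If you need cells suppressed but trackable, try 50 nL at a fifth to a tenth of the concentration. If the little ones are putative thalamic axons, they too may lose most of their firing, so look for residual stimulus-locked spikes beside nearly silent neighbors before you finish today. That drop varies between preparations and may not apply in S1, so check their baseline averages for the slow, widespread second peak that suggests a thalamic axon, and compare those units' rates across blocks.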